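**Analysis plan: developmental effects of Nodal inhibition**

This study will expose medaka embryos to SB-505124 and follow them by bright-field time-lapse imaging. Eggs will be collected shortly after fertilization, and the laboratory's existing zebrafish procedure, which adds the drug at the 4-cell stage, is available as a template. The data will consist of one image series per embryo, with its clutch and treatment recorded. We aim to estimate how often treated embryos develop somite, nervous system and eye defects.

Treatment will begin at the blastula stage, which is our most important departure from the template. Medaka given a Nodal inhibitor earlier can disintegrate, leaving nothing to score. Support for this is sparse and confined to the Cab strain, and the cause is unresolved, but the delay costs only hours.

1. We will separate eggs with forceps and raise them in 24-well plates at 28 °C in 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4.
2. After confirming stage 11 by eye, we will divide each clutch between 7.5 µM SB-505124 and matched solvent.
3. We will acquire images every 5 minutes from 8 to 45 hours after fertilization.
4. We will score defects at late segmentation, because earlier calls are unreliable. We expect somite loss, severe central nervous system defects and frequent cyclopia.
5. For each group, we will report survival as intact living embryos divided by embryos plated, and defect frequency as affected survivors divided by all survivors. Disintegration will count as a loss and never as a Nodal phenotype.

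This schedule is workable, but we will not describe it as optimal or as a complete block. Any signaling before blastula remains uninhibited.

If our aims expand to include that earlier period, we will first run a small pilot. Siblings will be split four ways, receiving 7.5 µM drug or matched solvent from either the 4-cell stage or stage 11, and survival and defects will be scored at 45 hours. If controls die, we will correct the solvent or handling. If deaths are confined to the early drug group, we will keep the blastula start or try lower early doses. If both drug groups survive with the expected defects, either timing is acceptable.

Our present aim does not depend on early exposure, so all main experiments will start at stage 11.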